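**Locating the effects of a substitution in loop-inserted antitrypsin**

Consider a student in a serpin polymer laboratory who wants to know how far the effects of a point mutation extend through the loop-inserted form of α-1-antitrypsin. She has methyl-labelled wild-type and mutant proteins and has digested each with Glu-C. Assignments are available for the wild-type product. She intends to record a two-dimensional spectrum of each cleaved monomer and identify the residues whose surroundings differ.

Each peak in a methyl correlation spectrum arises from a methyl group whose ¹H and ¹³C frequencies depend on its surroundings. A difference map therefore registers anything that distinguishes two samples, including differences introduced during preparation.

This matters when a cleaved monomer is compared in detail with an intact polymer. Glu-C opens the loop at P5–P4, and the resulting strand is four residues shorter than a fully inserted one. Peaks near the base of sheet A are displaced by up to roughly 0.3 ppm and can be wrongly attributed to polymerisation. That comparison calls for a P1–P1′ cut with chymotrypsin, despite heavy losses as covalent complex.

In the student's experiment, however, both samples are Glu-C products. Their strands end at the same residue, so strand length is not a difference between them. She can keep her high-yield preparations and follow the ordinary procedure.

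1. Purify each digest by anion exchange in 20 mM Tris, pH 8.0, using a gradient from 0 to 1 M NaCl.
2. Select fully cleaved fractions by SDS-PAGE, and confirm each product's identity by mass spectrometry.
3. Exchange both proteins into the same batch of buffer and collect spectra at one temperature, preferably that used for the existing assignments.
4. Carry the assignments over to the mutant, beginning with peaks that lie within 0.05 ppm in ¹H. Accept a larger displacement only if the structure makes it plausible.
5. Compute Δδ = √[ΔδH² + (ΔδC/4)²], where ΔδH and ΔδC are the differences between mutant and wild type in ppm.
6. Display the values on the cleaved structure, and examine how they vary with distance from the mutation.

Changes confined to neighbouring residues suggest a local adjustment, while more distant changes suggest a wider effect on packing. In either case, she can attribute them to the substitution within this cleaved form.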